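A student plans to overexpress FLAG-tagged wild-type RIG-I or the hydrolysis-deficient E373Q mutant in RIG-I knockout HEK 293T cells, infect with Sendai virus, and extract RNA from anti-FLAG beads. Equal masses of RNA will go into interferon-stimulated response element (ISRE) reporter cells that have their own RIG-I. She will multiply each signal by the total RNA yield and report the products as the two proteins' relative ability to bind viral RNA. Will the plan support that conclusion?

A hasty calculation would score E373Q as nearly unable to bind viral RNA, which this assay cannot establish. The mutant recovers about three times as much RNA as wild type, yet its RNA reads near background at a dose where wild-type pulldown RNA clearly stimulates. Multiplying by yield cannot rescue that reading.

Consider how the signal arises. If each unit of protein carries a mass V of viral RNA and H of host RNA, a dose D delivers:

Viral RNA per well = D × V / (V + H).

A larger H dilutes viral RNA even when capture is unchanged. V can also fall. E373Q accumulates on ribosomal RNA in uninfected cells because it lacks the hydrolysis that displaces wild type, so host RNA probably takes the place of viral RNA during infection. Its constitutive signaling could also suppress infection, leaving less to bind. One reading cannot separate these effects, so each needs a measurement.

1. Establish activity with 250 ng of RNA on 2.5×10^5 reporter cells per well of a 24-well plate. Read at 24 hours against a GFP pulldown.
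2. Imitate a larger H by serially diluting wild-type pulldown RNA with uninfected-cell RNA, holding the total at 250 ng. Include 250 ng divided by the yield ratio, about 83 ng. If that stimulates while the mutant sample does not, dilution alone is insufficient.
3. Mix the two pulldowns to see whether the mutant's RNA inhibits the response.
4. Measure V by viral RT-qPCR on the pulldowns, normalized to recovered protein, and measure the inputs too. A lower mutant input points to suppressed infection. Equal inputs with lower V show reduced capture, as competition predicts. Equal V leaves dilution, inhibition or non-stimulatory viral RNA.

She should drop the multiplication and base her binding claim on the input and pulldown RT-qPCR.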